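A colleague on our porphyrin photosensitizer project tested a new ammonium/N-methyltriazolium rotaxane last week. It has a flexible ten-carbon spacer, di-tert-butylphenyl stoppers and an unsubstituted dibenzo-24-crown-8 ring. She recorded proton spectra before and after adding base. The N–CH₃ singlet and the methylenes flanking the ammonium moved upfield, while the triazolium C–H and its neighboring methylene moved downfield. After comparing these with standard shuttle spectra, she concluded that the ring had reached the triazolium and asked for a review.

Her reading is correct. The comparison with standard shuttles becomes unsafe when the crown carries a flexibly tethered porphyrin. In such a molecule, the protonated dication probably folds so that the porphyrin shields the unoccupied triazolium. Moving the ring breaks up that contact, and the methyl goes downfield by around 0.6 ppm.

Her ring is unsubstituted dibenzo-24-crown-8. The spacer can certainly bend, but there is no porphyrin for it to bring near the methyl, and so no porphyrin shielding to lose. The methyl simply gains shielding when the crown arrives, which accounts for its upfield move.

The remaining signals agree. The triazolium C–H and its neighboring methylene move downfield as the crown binds there, and the methylenes at the former ammonium station move upfield as the nitrogen loses its proton and the ring leaves.

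She should tabulate the four changes, add acid to confirm that the starting spectrum returns, and report ordinary shuttling. Nothing in these data calls for a conformer search or an additional control compound.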